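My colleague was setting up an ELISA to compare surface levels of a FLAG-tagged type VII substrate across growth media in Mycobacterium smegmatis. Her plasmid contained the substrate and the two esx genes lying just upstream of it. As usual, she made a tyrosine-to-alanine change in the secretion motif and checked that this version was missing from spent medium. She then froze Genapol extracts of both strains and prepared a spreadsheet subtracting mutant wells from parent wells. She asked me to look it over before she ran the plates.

My review concerned the subtraction. She had checked her control in spent medium and was about to use it in a different fraction. A motif substitution can prevent release while leaving roughly the normal amount of protein extractable by Genapol. If hers behaved that way, the spreadsheet would report almost no surface protein in any medium, even if plenty were there. Replicate wells would only repeat the error.

Because her substrate comes with its own esx pair, I recommended a control lacking that pair, which can clear the extract as well as the medium. I left her these instructions.

First, remove both esx genes from the original plasmid. Keep the promoter, along with the substrate's ribosome-binding site, coding region, unaltered motif and FLAG tag.

Second, assay whole-cell lysate, spent medium, Genapol extract and lysed extracted pellet from the parent and the deletion strain. Prepare standards in the corresponding buffers, since detergent can affect an ELISA.

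Third, make sure the deletion strain contains enough substrate that export would have been detectable. Blocked protein often fails to pile up, so a lack of accumulation is no reason to reject it.

Fourth, probe a cytoplasmic protein to detect lysis and a native surface protein to verify extraction and general export.

Fifth, adopt the strain only if its cells are positive and both its medium and extract are negative. A positive extract could reflect chromosomal Esx proteins standing in, export that does not need the pair, or nonspecific extraction. In that event, examine a mutant of the secretion system itself.

I added that this preference rests on limited observations of one protein. Her existing mutant could still qualify if its own extract proved empty under the same checks. Either way, she should immunostain intact bacteria before equating extractable protein with exposed protein.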